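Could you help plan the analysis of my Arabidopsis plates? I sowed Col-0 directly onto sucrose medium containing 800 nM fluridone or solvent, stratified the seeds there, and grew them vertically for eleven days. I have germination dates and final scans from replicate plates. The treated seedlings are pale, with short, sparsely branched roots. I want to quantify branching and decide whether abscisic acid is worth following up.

The way a stretch of root responds to fluridone depends on whether it formed before exposure began. When established seedlings are moved onto the drug, existing root gains laterals, apparently from a temporary auxin increase, while later growth produces fewer. Those regions then need separate scoring. Your seeds germinated on fluridone, so there is no previously grown, untreated region, and ordinary whole-root measurements will serve.

1. Trace every primary root from the root–shoot junction to the tip, with treatment labels hidden where possible.
2. Count all emerged laterals, using one criterion for emergence throughout. Include plants with none, and make this count your main result.
3. Obtain density by dividing each count by the length between the junction and the youngest emerged lateral. Plants without laterals have no such length, so give their proportion separately.
4. Compare counts, lengths and densities with solvent controls, treating the plate as the experimental unit. Check the germination dates so that an age difference does not pass for a branching difference.
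5. In a follow-up, supply abisscic acid with the inhibitor and test abscisic acid mutants. Choose a dose that permits germination, and include hormone-only controls. Restored branching would support a role, whereas no rescue and a wild-type response in the mutants would weigh against one. Strigolactones also come from carotenoids, so test GR24 and the relevant mutants in parallel.
6. Confirm the target by sowing on a second phytoene desaturase inhibitor, such as norflurazon, which should give a similar phenotype.

If the counts bear out your impression, report that continuous fluridone exposure reduces lateral root number, with the length and density results beside it. Your current scans can support that statement. Assigning the effect to abscisic acid must wait for the follow-up, because bleached seedlings lack many carotenoid products.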